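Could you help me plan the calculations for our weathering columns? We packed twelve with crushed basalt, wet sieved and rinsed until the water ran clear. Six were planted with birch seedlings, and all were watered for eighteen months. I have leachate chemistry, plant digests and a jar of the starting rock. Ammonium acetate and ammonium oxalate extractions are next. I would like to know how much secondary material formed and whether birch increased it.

Build the comparison around your six unplanted columns. Fresh basalt, however well rinsed, can yield more to both reagents than weathered basalt, probably because crushing leaves reactive surfaces and fines that leaching removes. Subtracting the jar's yield gives new material minus lost extractability, which can be negative even when precipitates formed.

1. Extract all solids identically. Each pool in moles is (extract molarity − blank molarity) × extract volume × column dry mass / subsample dry mass.
2. Tabulate starting and final acetate-extractable and oxalate-extractable amounts. Label their difference a net change in extractability.
3. Calculate the planted mean minus the unplanted mean, with its uncertainty. Both groups were leached equally long, so this estimates the relative effect of birch.
4. Separately report leachate export, less inputs, plus plant uptake as minimum release. Keep negative extractability changes out of that sum.

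To claim secondary phases, you need support from grain surfaces and from extract element ratios compared with the primary minerals and glass. Otherwise, report their formation as unresolved.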